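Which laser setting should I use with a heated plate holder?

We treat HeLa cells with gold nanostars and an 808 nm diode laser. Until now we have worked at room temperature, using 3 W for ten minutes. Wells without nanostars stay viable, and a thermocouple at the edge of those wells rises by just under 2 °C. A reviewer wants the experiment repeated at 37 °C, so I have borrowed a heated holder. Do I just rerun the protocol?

Most people would add the rise to 37 °C, get a negligible thermal dose at 39 °C, and keep 3 W, but that calculation can approve a power that kills cells. Your thermocouple may miss hotter conditions under the beam, and you now start only a few degrees below damaging temperatures.

Expect substantial loss at 3 W without any nanostars. Your ceiling could be three to five times lower, around 0.6–1 W. The cause is unproven and the factor may differ between rigs, so measure it.

Expose particle-free cells in the heated holder to 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W, keeping your plate, volume and timing. Include the lowest settings, because even 1 W may be too much. After 24 hours, express blank-subtracted metabolic signal relative to unlit wells given equal time in the holder. Add a death stain and count cells, since staining misses those that have disappeared.

Stay below the first dip, requiring 90% viability over three repeats. Then rerun your untreated, light-only, nanostar-only and combined groups. Loaded cells may still die efficiently at the lower power.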